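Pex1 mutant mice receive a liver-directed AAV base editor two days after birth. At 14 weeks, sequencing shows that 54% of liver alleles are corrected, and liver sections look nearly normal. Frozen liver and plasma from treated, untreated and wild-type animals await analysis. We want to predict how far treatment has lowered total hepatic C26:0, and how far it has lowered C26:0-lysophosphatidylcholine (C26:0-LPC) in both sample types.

One would naturally predict that everything containing C26:0 falls together. However, the total assay hydrolyzes lipids, so:

Total C26:0 = free chains + chains in LPC + chains in other lipids.

The LPC term is small, so the sum can normalize without it changing. That term reflects its own synthesis, remodeling, removal and possibly import, and therefore needs its own prediction.

Predict nearly normal total hepatic C26:0, but roughly zero C26:0-LPC reduction in both liver and plasma. This persistence is unexplained and rests on one mouse model, so check it by measuring both pools in each animal.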